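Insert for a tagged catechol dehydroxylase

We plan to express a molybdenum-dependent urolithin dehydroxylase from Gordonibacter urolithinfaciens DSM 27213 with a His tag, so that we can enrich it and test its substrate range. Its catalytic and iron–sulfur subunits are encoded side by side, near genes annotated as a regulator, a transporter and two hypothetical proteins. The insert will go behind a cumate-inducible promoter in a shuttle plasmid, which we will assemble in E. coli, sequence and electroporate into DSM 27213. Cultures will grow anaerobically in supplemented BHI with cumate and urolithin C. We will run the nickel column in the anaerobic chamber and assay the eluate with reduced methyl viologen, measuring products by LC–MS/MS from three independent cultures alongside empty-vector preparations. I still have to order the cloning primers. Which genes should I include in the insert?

You are putting the enzyme back into the strain it came from, and that largely settles the insert. The usual reason to include neighboring genes is that a molybdenum enzyme needs cofactor synthesis, iron–sulfur assembly and sometimes a dedicated chaperone that a foreign host lacks. DSM 27213 already has whatever this enzyme needs, and E. coli only has to carry the DNA.

Either hypothetical protein could be a maturation factor, but both remain on the chromosome, and the urolithin C in your medium should induce the native pathway. Strong expression might outrun that supply and leave some enzyme without cofactor. I would expect that to cost yield, which matters relatively little when you are comparing substrates with a sensitive LC–MS/MS assay.

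The regulator is unnecessary because cumate drives your insert. The transporter is also still on the chromosome, and uptake is irrelevant once you are assaying an eluate. Extra copies of a membrane protein could burden the cells while making the plasmid larger. Reduced methyl viologen should stand in for the physiological electron donor, so you do not need to clone the upstream electron transport chain. Native dehydroxylases might carry through the column, but your empty-vector preparations already measure that background.

The iron–sulfur subunit is different, because it is expected to be part of the working complex and needed in matching amounts. If you overexpressed only the catalytic subunit, the single chromosomal copy of its partner might leave much of the tagged protein unpaired. Since the genes are adjacent, one amplicon takes care of that.

Clone just the catalytic and iron–sulfur subunit genes, in their native order with the sequence between them intact, and put the His tag on the catalytic subunit. Before ordering, check the end you intend to tag, since an N-terminal export signal would take the tag with it when cleaved, and a tag at the junction between the genes could disrupt an overlap or ribosome binding site. I am fairly confident that this two-gene insert will give you active enzyme, so go ahead with the rest as planned.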